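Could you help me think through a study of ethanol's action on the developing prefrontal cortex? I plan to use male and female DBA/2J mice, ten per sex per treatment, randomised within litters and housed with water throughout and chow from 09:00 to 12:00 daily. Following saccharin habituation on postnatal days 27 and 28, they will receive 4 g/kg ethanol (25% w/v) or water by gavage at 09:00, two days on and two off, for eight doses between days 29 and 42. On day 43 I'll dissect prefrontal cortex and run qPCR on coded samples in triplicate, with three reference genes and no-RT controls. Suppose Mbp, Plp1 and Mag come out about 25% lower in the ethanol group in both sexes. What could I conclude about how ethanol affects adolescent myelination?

Let's follow one mouse through a dosing day. At 09:00 she is a growing juvenile who hasn't eaten for 21 hours. We give her 4 g/kg ethanol on an empty stomach just as the chow arrives. Within minutes she is uncoordinated, then heavily sedated. With clearance at very roughly 0.6 to 1 g/kg per hour, she is probably still intoxicated at noon, when we remove the food. Her control littermate has had three hours to eat, while she may go nearly 45 hours between proper meals. Then we dose her again as the next meal arrives.

Could that be enough to lower myelin transcripts by 25%? It plausibly could. We compromise eight of fourteen meals, and three hours is already a tight window for a young mouse, leaving little room to catch up on off days. The ethanol supplies only about 0.4 kcal to a 15 g animal needing roughly 10 kcal daily. Meanwhile, her oligodendrocytes depend on nutrients, IGF-1 and thyroid hormone to build myelin, and fasting reduces all three. On day 43 we sample straight after two more disrupted meals. Both sexes share this problem, so their agreement doesn't resolve it.

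We are also measuring RNA about a day after the last dose. These transcripts can fall temporarily without any loss of sheaths, so a claim about myelination needs protein or structural evidence.

We could therefore conclude that this regimen lowers prefrontal myelin gene expression, but we couldn't separate ethanol's action on the brain from undernutrition. We should expect the ethanol mice to eat less and grow more slowly, possibly with dangerous weight loss. Let's provide chow freely, record intake and weight, and add controls pair-fed to the ethanol group and given an isocaloric gavage. A deficit against those controls, supported by later myelin histology, would point to ethanol itself.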